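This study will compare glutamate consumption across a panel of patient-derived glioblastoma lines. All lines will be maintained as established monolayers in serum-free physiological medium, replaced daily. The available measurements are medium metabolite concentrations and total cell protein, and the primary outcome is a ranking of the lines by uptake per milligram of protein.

Rankings will use the first hours after feeding. Such cultures can exhaust their roughly 100 µM glutamate within about 3 hours and spend the remaining 21 near zero, so 24-hour differences would merely reflect supply. Because reports vary, we will verify depletion in each line at 0, 0.5, 1, 2, 3, 6 and 24 hours. Only the early linear decline, well above the detection limit, will be fitted and corrected against cell-free wells. Uptake (nmol/hour/mg) will equal the fall (µM/hour) times volume (mL), divided by protein (mg).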